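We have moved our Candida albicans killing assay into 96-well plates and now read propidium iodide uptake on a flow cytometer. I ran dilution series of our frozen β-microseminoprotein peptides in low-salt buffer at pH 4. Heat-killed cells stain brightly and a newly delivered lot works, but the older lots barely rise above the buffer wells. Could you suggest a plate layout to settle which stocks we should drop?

Most people would first extend the dilution series upward and drop whatever stays flat. That could waste good stocks. These peptides can lose activity in the freezer, apparently by binding trace calcium, and a cytometer misses inhibited peptide just as agar does. Your new lot says nothing about what the older ones carry.

Give each stock two replicated series, one plain and one premixed with EDTA mole for mole. Add an EDTA-only series at matching concentrations, since the chelator could affect viability or staining. Retain your buffer and heat-killed wells, and include fresh peptide of each sequence with EDTA. Incubate for four hours at 37°C.

From unstained cell counts in equal volumes, compute 100 × (1 − treated / control). Use buffer as the control for plain peptide and the corresponding EDTA well for each premix. Plate a few wells to verify that staining tracks death.

Keep and flag stocks that recover, bearing in mind that recovery may be incomplete. Drop only those that repeatedly fail, even at twofold EDTA, while the controls behave properly.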